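How living material responds today depends partly on how it was kept last week.

Adult rat beta cells, which make insulin, multiply in response to glucocorticoids if dosing starts within three days of serum-free culture. Wait nearly a week and they can remain viable yet fail to respond. The cause is unknown.

Time can also help. The fluorescence of frozen and thawed cereal leaves is a poor guide to winter survival just after cold hardening, but a better one following weeks of frost, possibly because frost changes their membranes.

Each assay inherits something from the period before it, although the direction of the effect differs.

Exercise.

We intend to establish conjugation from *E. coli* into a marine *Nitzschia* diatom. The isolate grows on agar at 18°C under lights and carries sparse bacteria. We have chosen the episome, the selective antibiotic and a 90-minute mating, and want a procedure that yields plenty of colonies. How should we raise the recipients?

Solution. The undecided step is the one that sets the cells' starting condition, which a brief treatment is unlikely to erase. Recipient growth matches the beta cells' wait and the leaves' season outdoors. A poor choice could make a usable isolate seem resistant to gene transfer.

Those examples turn on timing, but a related organism points to nutrition. *Phaeodactylum tricornutum* grown on ½×L1 agar with 5% LB gives about twice the cells, and about twice the exconjugants per cell, despite a low bacterial load. The explanation is unproven, and *Nitzschia* may behave differently.

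Therefore divide one stock between ½×L1 plates with and without 5% LB. Sparse bacteria are no reason to skip the LB plates, but inspect both sets microscopically after four days. Record the harvests, match diatom densities, and mate in parallel with the same donor culture. If the benefit carries over, the LB-grown cells should give more colonies, and that medium should become your standard.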